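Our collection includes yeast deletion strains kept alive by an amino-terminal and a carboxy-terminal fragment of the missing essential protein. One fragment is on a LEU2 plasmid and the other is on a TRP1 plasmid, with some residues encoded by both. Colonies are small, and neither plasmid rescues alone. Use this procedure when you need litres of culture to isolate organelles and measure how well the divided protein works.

Most people reach for YPD, since it is faster and the cells apparently need both plasmids anyway. However, viability selects only for function. Recombination through the overlap can rebuild the gene and free the cell from one plasmid. Full-length protein can appear in one night, making defects look smaller.

1. Select for both markers on every maintenance plate and in every liquid culture, including the final overnight. Use 0.67% yeast nitrogen base, 2% glucose and supplements lacking leucine and tryptophan. This step matters most, and probably works by removing recombinants that lose a marker.
2. Begin with glucose at 30°C, because these strains may tolerate respiratory media or heat poorly.
3. Measure the doubling time, Ts, in this medium, and allow Ts × log2(target OD/starting OD) per stage. If Ts is five hours, going from OD600 0.05 to 0.8 takes twenty hours. Planning removes the temptation to hurry with YPD.
4. Harvest in logarithmic phase, judged from your growth curve. For more material, use more volume so that the growth phase stays the same.
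5. Grow the full-length control, carrying both markers, in the same medium, so that nutrition cannot explain a difference.
6. Immunoblot every preparation beside that control with antibodies recognising both fragments. Discard any showing full-length protein, since some recombinants could keep both markers.
7. Investigate unexpectedly fast growth. The ratio of revertants to split cells multiplies by 2^[t(1/Tr − 1/Ts)] over time t, where Tr is the revertant doubling time, so a rare cell can soon matter.

Do not assume you can trim away the overlap, as both fragments may need it for stable expression. Endpoint spot tests may use rich plates if nothing is propagated from them. Evidence for overnight reversion is limited, and recombination is the likely but unconfirmed cause, so let your own blots confirm each batch.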